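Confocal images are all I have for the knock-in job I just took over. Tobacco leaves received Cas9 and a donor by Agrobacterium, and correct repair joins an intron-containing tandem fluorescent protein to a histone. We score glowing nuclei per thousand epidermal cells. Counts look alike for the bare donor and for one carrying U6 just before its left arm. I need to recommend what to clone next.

Counting nuclei changes the readout, but these images still cover only one promoter placement. U6 could be ineffective there and useful at the opposite end, so I will neither replace it nor settle for the bare donor yet.

The next clone gets U6 past the right arm, directed back across the insert. I will image all three donors on day two, keeping nuclease, guides and microscope settings fixed, and divide each positive fraction by the bare donor's. Three or more independent repeats will pick the construct, since there is too little evidence to predict the better end here.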